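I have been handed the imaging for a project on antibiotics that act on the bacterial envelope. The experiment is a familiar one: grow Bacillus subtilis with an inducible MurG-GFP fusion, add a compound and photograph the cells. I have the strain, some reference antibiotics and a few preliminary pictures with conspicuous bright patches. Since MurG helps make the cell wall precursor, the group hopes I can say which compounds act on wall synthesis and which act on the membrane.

MurG follows fluid membrane domains, and depolarization clusters those domains instead of dissolving them. Unlike MinD and MreB, MurG apparently needs no potential to bind. Clustered MreB is thought to collect some domains and leave others alone. I should therefore expect large foci from valinomycin as well as from lipid II binders, and sorting by bright patches would lump them together.

First I will titrate each drug to cut exponential growth by 50–70% without lysis, in rich medium at 30°C. For valinomycin I will start near 10 µg/mL with 300 mM KCl and include a matching medium control. I will treat at an OD600 near 0.3, because growth phase affects the pattern, then image at 10 and 30 minutes and discard cells that have lost phase density.

The scoring matters most. I need separate columns for large foci, small foci and cytosolic signal. Untreated cells should have many small foci. Valinomycin should leave some beside the large ones, though fewer later. Vancomycin should remove them, and nisin should also send MurG into the cytosol. DiIC12 staining should show similar clustering of the fluid domains.

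Next I will check depolarization with DiSC3(5) and GFP-MinD together, since a compound can interfere with the dye or move MinD without depolarizing. For wall synthesis, I will overlay GFP-MreB images taken 30 seconds apart, looking only at unclustered protein on the membrane, because clusters may be static regardless. Complete overlap means arrest, which I expect with vancomycin and nisin but not valinomycin.

My conclusions will rest on those potential and movement tests. The MurG patterns are qualitative, come from one drug per class and have inferred explanations, and MurG was earlier described as insensitive to depolarization. I need to see my own references behave this way before interpreting the unknowns.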